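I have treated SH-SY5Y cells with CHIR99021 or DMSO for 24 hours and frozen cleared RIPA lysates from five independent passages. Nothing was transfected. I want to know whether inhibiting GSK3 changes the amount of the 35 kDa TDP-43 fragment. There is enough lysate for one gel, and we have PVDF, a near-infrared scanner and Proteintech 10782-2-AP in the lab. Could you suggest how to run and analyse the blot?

Your cells are untransfected, so the fragment will be scarce, and you have only one chance to see it. Order the mouse monoclonal Abcam ab57105 before thawing anything. Although the immunogen of 10782-2-AP overlaps the fragment, that antibody can show full-length TDP-43 while missing the smaller band, concealing a fall of more than half.

This preference has limited support and laboratories report mixed results, so first try both antibodies on a spare DMSO-treated culture. Look for a fragment strong enough to measure at less than half its intensity, ideally confirming its identity by knockdown.

Then run your samples on a 4–12% gel, wet-transfer to PVDF, and incubate with ab57105 at 1:1,000 overnight at 4°C, followed by a near-infrared anti-mouse secondary. You will probably need an overexposed view to locate the fragment, but measure each band from unsaturated raw data and check for spill from 43 kDa.

Subtract local background and report full-length/loading control, fragment/loading control and fragment/full-length relative to DMSO. A decrease means less soluble fragment, which alone does not prove less cleavage.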